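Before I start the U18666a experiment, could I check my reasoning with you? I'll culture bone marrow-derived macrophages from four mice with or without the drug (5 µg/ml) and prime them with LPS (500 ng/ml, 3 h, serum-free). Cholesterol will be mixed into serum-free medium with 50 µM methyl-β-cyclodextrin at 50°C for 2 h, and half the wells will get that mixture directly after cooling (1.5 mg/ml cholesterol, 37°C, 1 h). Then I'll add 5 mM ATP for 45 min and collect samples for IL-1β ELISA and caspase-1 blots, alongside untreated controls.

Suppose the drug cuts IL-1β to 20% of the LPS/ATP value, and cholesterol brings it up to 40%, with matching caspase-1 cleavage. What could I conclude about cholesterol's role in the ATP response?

Let's put the two concentrations in the same units. Cholesterol at 1.5 mg/ml is about 3.9 mM, while the cyclodextrin is 0.05 mM. We have nearly 80 cholesterol molecules per carrier, whereas soluble complexes normally need cyclodextrin in roughly tenfold excess. Cholesterol barely dissolves in water, so about 99% or more will remain solid despite the warming. With no filtration, we are putting a heavy suspension of crystals onto primed macrophages.

Now what do our readouts respond to? Caspase-1 cleavage and IL-1β release report inflammasome activation, whatever triggered it. Macrophages engulf cholesterol crystals, which damage lysosomes and activate NLRP3 without added ATP. The blot would therefore agree with the ELISA under either explanation.

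Suppose cholesterol restores none of the ATP response. We would still have the residual 20%, and crystals would need to supply only another 20 points to give your result. They have an hour, plus the 45 minutes with ATP for any that remain or have been engulfed. That is shorter than a typical crystal stimulation, but at this load a contribution of that size is quite plausible. U18666a might dampen that response too, but we can't assume it abolishes it, and untreated wells won't tell us.

So we could conclude that U18666a suppresses the LPS/ATP response, but the rise to 40% would not show that cholesterol rescues it, because we have probably added a second stimulus. We should instead use a soluble cholesterol complex made with excess cyclodextrin, filtered at 0.22 µm after cooling. We also need LPS-primed wells given that preparation without ATP, both with and without drug, plus a carrier control, remembering that empty cyclodextrin extracts cholesterol. If the filtered complex releases little IL-1β by itself yet restores the ATP-dependent increase, we can argue that cholesterol availability supports the response.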